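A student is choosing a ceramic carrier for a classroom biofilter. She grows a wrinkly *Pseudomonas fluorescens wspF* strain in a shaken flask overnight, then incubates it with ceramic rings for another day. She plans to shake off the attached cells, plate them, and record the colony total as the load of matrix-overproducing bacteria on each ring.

**Why might her total mislead?** Smooth variants, probably suppressors avoiding matrix costs, can become common that quickly and attach alongside wrinkly cells.

**What should she measure?** She should disperse and plate both the flask culture and the ring harvest, finding smooth / (smooth + wrinkly) for each. Comparing them reveals when smooth cells accumulated. Only wrinkly colonies count toward her intended load.

**How much could it matter?** If a third are smooth, the total overstates that load 1.5-fold. Such a share is plausible but unverified on ceramic, so her own plates must decide.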